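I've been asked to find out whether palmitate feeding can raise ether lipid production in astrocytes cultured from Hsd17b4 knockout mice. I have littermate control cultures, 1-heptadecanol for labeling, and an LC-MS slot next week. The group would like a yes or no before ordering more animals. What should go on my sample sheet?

My first thought is to follow one strong phosphatidylcholine (PC) peak, but in HeLa cells that misleads. There, palmitate brings labeled ether phosphatidylethanolamine (PE) nearly back to normal in HSD17B4 knockouts and does nothing to their labeled ether PC. In wild type it pulls PC well down and PE down a little. I'd miss the recovery and think I had inhibited the controls. Adding the classes together would just smear the two responses.

I can't assume mouse astrocytes behave likewise, so I'll let each class answer for itself. I'll start from conditions workable in HeLa: 24 hours with 40 µM heptadecanol, with or without 100 µM palmitate. I also need vehicle wells without heptadecanol. I'll normalize PE(O-39:7) and PC(O-37:4) to their own class standards and to protein, then subtract what those wells contain.

I'll compare fed knockouts with unfed knockouts and with both fed and unfed controls, since a sinking control can close a gap by itself. The group will get two answers, and if PE alone comes back, mine will read "ether PE rescued."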